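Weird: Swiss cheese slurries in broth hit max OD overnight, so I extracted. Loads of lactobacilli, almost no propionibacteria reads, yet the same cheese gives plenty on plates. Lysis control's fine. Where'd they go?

They're probably still there, just swamped. Lactobacilli can saturate a broth overnight, while propionibacteria need several days, so you extracted before they had done much growing. Plates give them the time and space to show up.

What I'd change depends on your goal:

- To enrich them, use yeast extract lactate broth without added sugar, near pH 7, anaerobically at 30°C for five to seven days. They use lactate well, and most lactobacilli don't. Sugary broths such as MRS can turn acidic enough to stall them, so waiting longer may not be enough.
- To profile the cheese, skip enrichment, which distorts the proportions. Homogenize in warm 2% sodium citrate, spin, remove the fat and bead-beat the pellet.
- To get isolates or genomes, pick from the plates you already have.

The quickest check is a Propionibacterium freudenreichii qPCR on the starting slurry and overnight extract. Similar copies per mL, allowing for dilution, would confirm they were simply outgrown. Check the spent broth's pH too, as they grow poorly below about 5. If qPCR instead shows they make up a large share of the DNA, look for mismatches in your sequencing primers.

Next time, freeze a pellet on days 0, 3, 5 and 7, and choose the harvest by qPCR, since OD mostly tracks whatever grows first.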